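Anyone transfecting premixed plasmids would assume that one glowing marker vouches for them all. With three or more, however, many cells express only some, for unknown reasons. Counting these as complete understates the output per cell, so each plasmid needs its own reporter. In general, success with one member of a set doesn't establish coverage of the rest.

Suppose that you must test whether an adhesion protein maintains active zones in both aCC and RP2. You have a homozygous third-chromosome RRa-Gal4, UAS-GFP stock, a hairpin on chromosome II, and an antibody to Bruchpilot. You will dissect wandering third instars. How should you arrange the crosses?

Here too, one tool is trusted to cover a set, and whatever escapes it weakens the apparent effect.

| Transfection | Larva |
|---|---|
| Intended plasmids | aCC and RP2 |
| Visible marker | Green aCC |
| Unexpressed plasmid | Barely targeted RP2 |
| Understated output | Protein wrongly judged dispensable |

The remedies differ. Extra DNA doesn't rescue lipid transfection, but an extra chromosome can help here. In third instars, one driver-GFP copy can label only aCC (muscle 1), while two add RP2 (muscles 2, 9 and 10). Regard an ordinary outcross as aCC-only.

- Use double balancers to make flies homozygous for hairpin and driver.
- Cross them to the homozygous driver stock, and give controls two copies too.
- Since labs report different patterns, stain a pilot for GFP and HRP, score each muscle, and confirm knockdown in each neuron.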